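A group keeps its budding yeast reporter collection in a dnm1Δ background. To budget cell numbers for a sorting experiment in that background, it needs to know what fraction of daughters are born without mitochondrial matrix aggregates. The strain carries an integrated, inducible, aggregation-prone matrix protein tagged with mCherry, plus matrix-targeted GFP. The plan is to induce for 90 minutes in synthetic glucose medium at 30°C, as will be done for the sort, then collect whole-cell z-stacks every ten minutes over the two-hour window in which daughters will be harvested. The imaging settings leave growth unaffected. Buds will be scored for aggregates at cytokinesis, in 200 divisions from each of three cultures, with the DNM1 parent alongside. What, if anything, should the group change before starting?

The number needed is a practical one, the fraction of daughters born free of aggregates in the strain and conditions that will be used for sorting. So I am looking for ways this measurement could differ from what the sort will encounter.

The background catches my eye first. Without Dnm1, mitochondria form an interconnected net, and that could alter how aggregates move and whether they stay in the mother. This would matter if the group were borrowing a wild-type figure, but it is measuring the mutant directly. Mutant buds still inherit mitochondria, and the connection is broken when the cells divide. Any effect of lost fission, or of a secondary mutation in this stock, belongs in the answer. The parent is a useful comparison, though the budget does not depend on it.

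Timing could mislead, since aggregate load may change after induction. However, the induction, medium, temperature and two-hour window all match the harvest. Ten-minute intervals are short against a cell cycle of roughly ninety minutes or more, and scoring at cytokinesis avoids calling a bud clean before it has finished receiving mitochondria. An occasional late transfer should shift the estimate only slightly.

Then there is detection. Whole-cell stacks keep foci from hiding outside the focal plane, and matrix GFP shows whether a focus is mitochondrial and whether an apparently clean bud has mitochondria at all. Slow mCherry maturation could conceal very new material, but ninety minutes of induction should leave established aggregates visible, and any sort on that fluorescence shares the limitation. The imaging is already known to leave growth unaffected.

Six hundred divisions give a counting uncertainty of about four percentage points either way at worst, and three cultures will show whether variation between cultures exceeds that. This is adequate for budgeting.

I would start as planned, without changes, and set the cell budget from the low end of the three mutant estimates, allowing for ordinary sorting losses. I am fairly confident that this will give a usable figure.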